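How can a warming sea appear to cool? I've been reading about plankton surveys from commercial ships, where temperatures at sampled spots can fall over decades while the region warms. Possibly the routes creep into colder water. My takeaway is that a trend can record who or what entered the sample.

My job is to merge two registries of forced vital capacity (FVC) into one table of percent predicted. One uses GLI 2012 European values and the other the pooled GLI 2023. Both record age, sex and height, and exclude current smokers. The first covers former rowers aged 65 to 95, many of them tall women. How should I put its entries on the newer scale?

A pooled curve also travels through changing territory, and will drift toward whatever it samples most. Age is my calendar, and ancestry mix my route. Europeans, whose volumes are largest, dominate the oldest data, so awarding everyone the usual gain would overrate my oldest rowers. Unlike a survey analyst, I can't reselect the underlying observations, so I must examine the finished equations.

GLI 2023's constant group weights probably let the mix shape its age curve. Its FVC overtakes even the 2012 European prediction after about 78 in women of 163 cm and 91 in men of 177 cm, and earlier in taller people. I'll locate the crossovers at my rowers' heights, by sex, then multiply each entry by old prediction / new prediction. Entries past the crossover should fall.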